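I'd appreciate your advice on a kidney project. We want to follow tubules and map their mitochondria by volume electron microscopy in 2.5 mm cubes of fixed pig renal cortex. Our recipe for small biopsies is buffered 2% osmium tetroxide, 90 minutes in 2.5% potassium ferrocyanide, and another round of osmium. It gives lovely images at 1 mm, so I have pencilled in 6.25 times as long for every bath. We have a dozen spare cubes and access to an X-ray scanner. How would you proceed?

Your images will show the metal left after all the baths, and ferrocyanide can remove some of what the first one deposits. The loss starts at the surface, and very long room-temperature soaks can break tissue apart, while short ones can leave gradients. Your multiplier is therefore only a starting estimate for osmium penetration.

A fixed cutoff is no better. Some labs report damage after around 12 hours, yet 17–22 hours plus further osmium can suit 2 mm brain blocks. This limited evidence comes from brain, so kidney needs checking.

If you find a protocol validated for kidney of this size, follow it from start to finish. Otherwise, do the following.

1. Osmicate the spares for your scaled time, and open one to confirm that the centre is stained.
2. Move pairs into buffered 2.5% ferrocyanide at room temperature for, say, 1.5, 6, 12, 18 and 24 hours. Give all of them the same second osmium bath and embedding.
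3. If practical, secure one cube in a sealed vial of the ferrocyanide solution during its soak and record an X-ray projection about every minute. Correct for illumination and bath background, then plot absorption against depth and time.
4. Measure its height as well. Shrinking 2% in each dimension raises density about 6% with no added metal.
5. Most importantly, compare edge and core by electron microscopy, since absorption cannot tell you whether membranes stand out. Pale borders, pale areas around vessels or a friable surface suggest too long a soak. Poor central contrast suggests too short a one. Pick the shortest that serves your mapping.

If nothing suits both regions, each fallback has a price. In brain, premixing osmium and ferrocyanide leaves a dense band several hundred micrometres deep and reduces height by about 5%. Adding 6–11% formamide evens the stain, but expect height to swell 10–15%. A separate 2.5% ferricyanide bath appears to avoid washout, though you would need to test whether it improves contrast.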